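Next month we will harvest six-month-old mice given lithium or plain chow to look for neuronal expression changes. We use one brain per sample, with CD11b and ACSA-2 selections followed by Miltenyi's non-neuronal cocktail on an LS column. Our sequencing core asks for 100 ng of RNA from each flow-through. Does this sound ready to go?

Run a spare brain first, because performance differs between laboratories. Purity can top 90%, but unlabeled endothelial cells or oligodendrocytes also flow through, and uneven carryover could masquerade as a lithium response. Assay Cldn5, Pecam1 and Olig2 relative to Map2. Should endothelial markers remain, supplement the anti-biotin beads with about 10 µL of CD31 MicroBeads. Should Olig2 remain, try anti-O4 depletion before the cocktail. Confirm that the markers fall. You might recover only a few tens of thousands of cells, so quantify the RNA and switch every sample to low-input libraries if it falls short.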